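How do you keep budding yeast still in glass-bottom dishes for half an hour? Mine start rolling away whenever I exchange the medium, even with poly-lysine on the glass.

Switch to concanavalin A. It binds the cell wall mannan and holds yeast much better than poly-lysine does in medium.

1. Cover clean glass with 1 to 2 mg/ml ConA in water for 10 to 30 minutes. Remove it, rinse with water and let the dish air dry.
2. Wash log-phase cells into synthetic medium, since YPD interferes with sticking and is autofluorescent.
3. Add about 200 µl at an OD600 of 0.2 to 0.5 and let them settle for 10 to 15 minutes.
4. Rinse gently twice to remove loose cells, then add 1 to 2 ml of medium.
5. Exchange prewarmed medium slowly at the dish wall, always leaving the central well covered, because a passing meniscus strips cells off. Repeat three or four times for a thorough swap.

If they still lift, try fresh ConA with 1 mM each of calcium and manganese chloride, which support binding, and plasma clean the glass or wash it with 1 M NaOH and rinse well. Keep the ConA in frozen single-use aliquots.

For rapid or repeated switches, use a ConA-coated flow channel or a CellASIC yeast plate, which traps cells physically. A 1.5 to 2% agarose pad made in medium is the easiest option when you don't need an exchange.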